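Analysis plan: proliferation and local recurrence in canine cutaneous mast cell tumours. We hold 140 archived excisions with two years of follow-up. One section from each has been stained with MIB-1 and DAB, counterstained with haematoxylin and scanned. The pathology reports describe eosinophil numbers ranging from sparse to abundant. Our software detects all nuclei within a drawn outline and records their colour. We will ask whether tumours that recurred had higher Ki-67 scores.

The variable eosinophil content matters because granulocytes often stain weakly and nonspecifically. Counting every brown nucleus can therefore inflate scores where dilution might be expected, even when counts are divided by area. We will grade nuclei by DAB intensity, setting the strong limit on inflamed slides so that granulocytes fall outside it while clearly labelled tumour nuclei remain. Our primary measure will be strong nuclei per mm² of tumour, with percent positive secondary. Because strong staining is not proven tumour-specific, we will inspect overlays and repeat the analysis without markedly inflamed tumours.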